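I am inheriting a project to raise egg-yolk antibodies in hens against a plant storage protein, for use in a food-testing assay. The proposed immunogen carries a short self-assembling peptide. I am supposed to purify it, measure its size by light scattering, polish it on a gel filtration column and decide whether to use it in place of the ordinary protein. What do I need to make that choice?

Above all, I must compare the fusion with the ordinary protein in hens, even if I see no particles. Purity, solubility and correct folding are enough to qualify it. In mice, a β-annulus peptide makes one viral receptor-binding domain considerably more immunogenic while the protein still looks mostly monomeric. Whether that carries over to birds and a plant antigen is unknown, but a size cutoff would stop me from finding out.

I will also keep gel filtration analytical. Scarce aggregates are one possible source of the benefit, so the hens get the affinity-purified pool.

I'll start with roughly six birds per protein, keeping domain boundaries, tags, purification, endotoxin, dose and adjuvant alike. Then I'll compare yolk titers after the first injection and the booster. That means extra birds for a selection strategy with no proven edge over others, but antibody yield is what we need.

If both groups give blank, saturated or erratic responses, I'll adjust and repeat. If a useful gain is ruled out, I'll use the ordinary protein. If the fusion clearly wins with two separate batches, I'll adopt it and retest whenever purification changes.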